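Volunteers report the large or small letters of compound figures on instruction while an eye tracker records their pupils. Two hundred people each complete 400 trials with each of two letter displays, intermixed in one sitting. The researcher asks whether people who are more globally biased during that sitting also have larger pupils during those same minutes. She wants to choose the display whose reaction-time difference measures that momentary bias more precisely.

Choosing the higher split-half is standard, but misleads when scores must last: directed bias can be internally consistent yet retest far below matching bias. To see why, write score = trait + state + noise. Halves share trait and state, while separate days share mainly trait, giving retest ≈ stability × √(R₁R₂), where R is session reliability. Here, bias and pupils are measured simultaneously, so state is signal and stability never enters. Trials are also plentiful. Correlate odd-trial and even-trial bias to get h. Pooling halves cuts noise variance in two, so R = 2h/(1+h). Choose the display with higher R.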